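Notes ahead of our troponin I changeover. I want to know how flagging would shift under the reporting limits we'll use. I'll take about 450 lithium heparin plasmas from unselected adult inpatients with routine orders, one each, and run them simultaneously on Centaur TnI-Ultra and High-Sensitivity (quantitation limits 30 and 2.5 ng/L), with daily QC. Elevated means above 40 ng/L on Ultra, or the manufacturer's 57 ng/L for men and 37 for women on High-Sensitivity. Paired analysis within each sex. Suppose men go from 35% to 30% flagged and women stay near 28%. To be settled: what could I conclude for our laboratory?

Each plasma is measured on both assays simultaneously, so patient mix and storage cannot explain a shift. One possible concern is imprecision near Ultra's 40 ng/L cutoff, which is close to its quantitation limit. However, all the cutoffs lie within the quantifiable ranges, and scatter would move borderline results both ways. With roughly 225 men, five percentage points is about 11 net reclassifications. That is convincing if nearly all go one way, but less so if, for example, 25 lose a flag and 14 gain one. The paired analysis will show which applies.

Assay calibration and cutoff also change together. This prevents attributing the shift solely to sex-specific limits, but the laboratory will adopt both together, so the comparison answers the practical question. The pattern fits a male limit rising from 40 to 57 ng/L while the female limit barely moves.

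The laboratory can conclude that the changeover should flag about five fewer men per hundred similar inpatients tested, roughly one seventh fewer male flags, with little net change among women. Report the paired confidence intervals and both directions of reclassification, since a stable rate can conceal individual changes. Whether the lost flags represent false alarms or missed injury would require clinical adjudication.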